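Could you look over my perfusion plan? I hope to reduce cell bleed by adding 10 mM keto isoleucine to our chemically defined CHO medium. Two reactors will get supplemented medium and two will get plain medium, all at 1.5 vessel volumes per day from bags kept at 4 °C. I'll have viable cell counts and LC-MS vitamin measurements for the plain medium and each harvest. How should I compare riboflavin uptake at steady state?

The usual calculation gives every reactor the plain medium's inlet value, but your supplemented bags may hold much less riboflavin. At your dose, keto isoleucine can cut its LC-MS signal by roughly two-thirds in refrigerated, cell-free medium. You would count that loss as consumption.

Sample both finished media as they enter the reactors, and quantify riboflavin by standard addition to allow for matrix effects. Uptake per cell is 1.5 per day × (inlet − harvest concentration)/viable cell density, less any loss in cell-free medium under reactor conditions, scaled likewise. Use each reactor's own measured inlet.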